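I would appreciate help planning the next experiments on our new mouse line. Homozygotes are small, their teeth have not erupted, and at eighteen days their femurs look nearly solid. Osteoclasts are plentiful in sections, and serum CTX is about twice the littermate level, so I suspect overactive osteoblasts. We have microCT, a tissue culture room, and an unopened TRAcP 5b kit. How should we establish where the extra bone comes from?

Test the osteoclasts directly before pursuing osteoblasts. CTX can reach that level in mice whose cells barely resorb, probably because the expanded bone surface holds so many of them. Your kit offers only supporting evidence. A defect that blocks resorption may also reduce TRAP secretion, leaving CTX/TRAcP 5b misleadingly high.

1. Scan the marrow cavities. If bone fills them, use spleen precursors from both mutants and wild-type littermates. Plan on about six mice per genotype and collect promptly, since severe mutants may die by three to four weeks.
2. Before collecting results, use wild-type variability to choose the lowest mutant/wild-type ratio you would accept as normal function.
3. Plate one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL. Grow them for seven days on a mineral coating, feeding every other day.
4. Run longer cultures on bone slices and measure CTX in their medium, because coatings cannot test collagen digestion.
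5. Count multinucleated TRAP-positive cells in parallel wells. Clear the assay wells with 10% bleach and measure resorbed area.
6. Divide resorption by osteoclast count for each mouse, then calculate the mutant/wild-type ratio and its confidence interval.

If osteoclasts form and the whole interval is below your margin, resorption is defective regardless of serum CTX. If it crosses the margin, add mice. If it is above the margin on bone, the cells are intrinsically functional, although conditions in the animal could still hinder them. Blame formation only with positive evidence, such as an increased rate by calcein labeling. If few osteoclasts develop, investigate differentiation.

Rudimentary ruffled borders, weak acridine orange signal, or rescue by restoring the gene would corroborate a defect. Should you find thick osteoid or cupped metaphyses, measure serum calcium, parathyroid hormone, and gastric pH. Impaired stomach acid secretion can add rickets, which an osteoclast-specific knockout would separate out.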